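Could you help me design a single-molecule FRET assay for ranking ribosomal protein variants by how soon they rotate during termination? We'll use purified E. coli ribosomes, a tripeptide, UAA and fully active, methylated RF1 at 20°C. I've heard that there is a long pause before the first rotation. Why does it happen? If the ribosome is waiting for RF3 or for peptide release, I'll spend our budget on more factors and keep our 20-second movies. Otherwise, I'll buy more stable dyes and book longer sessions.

The cause is unknown, but neither of your two candidates accounts for it. The wait remains about 30 s with saturating RF3, and peptide release takes only about 0.5 s. Choose the dyes and longer sessions. A 20-second movie would miss many first rotations and favor the fastest molecules, which could distort your ranking.

1. Prepare wild-type and variant complexes with peptidyl-tRNA still intact. Label the subunits for FRET and RF1 in a separate color.
2. Work in Tris-polymix, pH 7.5, containing 5 mM magnesium acetate and 4 mM GTP.
3. Regulate the sample at 20°C. The pause contracts nearly fortyfold by 30°C, to about a second, so a warm afternoon could masquerade as a fast variant.
4. Start the camera before delivering the factors, and acquire six minutes at 10 frames per second. Set the illumination so that the dyes, including the one on RF1, comfortably outlive the wait.
5. Score the interval from each ribosome's first RF1 binding to its rotation. This is the step that matters most. Subsequent bindings lack the pause, and adding release time to them would give about a second at saturating RF3.
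6. If you also want those subsequent bindings, omit ribosome recycling factor and store them as a separate data set.
7. For wild type and any interesting variant, vary RF3 from 0 to 200 nM and fit the mean wait to τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]). This describes the pause as one step with rate ka. K is the dissociation constant for RF3, and k0 and k3 are the rotation rates without and with it bound. Remove 1/ka when fitting rebindings.
8. Determine k3 independently with labeled RF3, since the plateau cannot separate it from ka. Expect about 3 per second for wild type.

Order the stable dyes, and rank the variants by their mean first-binding wait at saturating RF3.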